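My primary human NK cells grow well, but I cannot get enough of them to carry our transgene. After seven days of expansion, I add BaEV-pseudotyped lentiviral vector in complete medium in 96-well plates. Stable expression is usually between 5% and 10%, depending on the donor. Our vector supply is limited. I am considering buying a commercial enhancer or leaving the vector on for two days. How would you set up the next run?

I would thicken the transduction mixture to 3 centipoise (cP) with methylcellulose. Your medium is around 0.8 cP, well under the optimum. Expect something like a fivefold improvement, possibly more, with little effect on viability. Commercial enhancers do less and add nothing in combination, and a second day of exposure will not help.

1. Keep BaEV, because NK cells have plenty of its receptors, and titre it on NK cells.
2. Make 0.1–0.8% dilutions from 3% methylcellulose of approximately 56 kDa. Using a capillary viscometer at 37°C, calculate cP ≈ 0.69 × sample time / water time, then interpolate on log viscosity.
3. Calculate stock volume as final volume × required concentration / stock concentration. Include every added liquid, and avoid overshooting 3 cP.
4. Incubate 100,000 cells with vector and 100 U/mL IL-2 in 200 µL of this mixture for 24 hours, then wash with warm medium.
5. Assess viable positive cells and killing around day nine, when pseudotransduction has subsided.

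This has only small-scale in vitro support, so include donor-matched unthickened controls and neighbouring viscosities at a nonsaturating dose.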